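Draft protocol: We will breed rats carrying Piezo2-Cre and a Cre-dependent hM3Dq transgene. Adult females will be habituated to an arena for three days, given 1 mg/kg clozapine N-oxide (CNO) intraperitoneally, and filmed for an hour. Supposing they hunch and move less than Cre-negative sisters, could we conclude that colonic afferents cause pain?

Comments: The protocol equates a gene's expression with one cell population. Genes usually serve several, so a manipulation's effects can be credited to the wrong one. Fly larvae die when supposedly salivary-specific drivers trigger cell death, probably because vital tissues are hit too, although the glands themselves are dispensable.

Your hunched rats might similarly be struggling to breathe, so that conclusion wouldn't follow. This is only a suspicion in rats. In equivalent female mice, however, doses tolerated by males cause dyspnea or death, probably through lung afferents, and neither dose reduction nor intrathecal delivery has yielded a workable range.

1. Begin with Cre rats lacking the receptor transgene, and inject retrograde Cre-dependent hM3Dq virus into the colonic wall.
2. Pilot the amount and interval, starting from the two months used in mice.
3. Check that labeling follows colonic innervation and that breathing stays normal after CNO.
4. Include males as intended positive controls, since females may show no hypersensitivity.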